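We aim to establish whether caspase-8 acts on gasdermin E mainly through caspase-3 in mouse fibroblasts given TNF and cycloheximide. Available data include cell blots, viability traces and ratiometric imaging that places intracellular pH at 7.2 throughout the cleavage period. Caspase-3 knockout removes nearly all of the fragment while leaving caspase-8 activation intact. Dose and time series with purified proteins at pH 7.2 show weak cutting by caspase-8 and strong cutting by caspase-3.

The existing series will be analysed as collected. Neutral assays can understate cleavage when cells turn acidic: on limited evidence, caspase-8 attacks caspase-3's site in gasdermin E more effectively at pH 6.5 and may then bypass it. Our fibroblasts remain at the assay's pH, so no additional buffers are needed.

We will quantify the fraction cleaved against active enzyme concentration and time, and compare fragment levels in knockout and parental cells. If replicates agree, we will report caspase-3 as the main direct protease under this stimulus at pH 7.2, with caspase-8 upstream.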